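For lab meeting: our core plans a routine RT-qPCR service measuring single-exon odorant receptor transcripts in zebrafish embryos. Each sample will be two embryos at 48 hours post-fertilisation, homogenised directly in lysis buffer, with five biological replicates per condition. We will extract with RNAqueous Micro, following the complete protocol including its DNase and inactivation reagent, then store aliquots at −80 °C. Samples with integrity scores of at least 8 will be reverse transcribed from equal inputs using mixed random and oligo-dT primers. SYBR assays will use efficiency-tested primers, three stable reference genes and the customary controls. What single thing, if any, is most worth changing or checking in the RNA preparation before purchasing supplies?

We can start with yield. Two embryos at this stage should give hundreds of nanograms of RNA, which suits a micro-scale kit. Direct lysis and the integrity threshold deal with degradation, and the inactivation reagent removes DNase without heating the RNA with divalent cations. Carrying that reagent over could inhibit later reactions, but careful transfer is already part of the protocol.

That leaves genomic DNA, which gives the same amplicon and melt curve as cDNA from a single-exon gene. We have a DNase step, so the question is whether it removes enough for these particular targets. As a rough estimate, two embryos contain on the order of 100,000 cells, giving 200,000 copies of each locus. Any one odorant receptor is expressed in only a small number of olfactory neurons. If we guess twenty cells with a few hundred transcripts each, we have several thousand RNA copies before reverse transcription losses. Even 99% DNA removal would leave 2,000 genomic copies, comparable to the signal. The expression figure is uncertain, but we plainly could need much better clearance than an ordinary assay does, and short amplicons can survive partial digestion.

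Neither a good integrity score nor clean results for abundant reference genes would establish that clearance. Our customary no-RT controls would expose a failure, but they would not rescue the measurements, and by then we would have stocked the service and used clients' samples.

Residual genomic DNA is therefore the risk worth checking before a bulk purchase. We should take a few two-embryo samples through one kit's complete protocol and compare reactions with and without reverse transcriptase, using the lowest-expressed receptor targets. If the no-RT signal is absent or at least five cycles later, about 3% of the total, we can buy as planned. Otherwise we should adopt a more rigorous DNase digestion that meets that criterion.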